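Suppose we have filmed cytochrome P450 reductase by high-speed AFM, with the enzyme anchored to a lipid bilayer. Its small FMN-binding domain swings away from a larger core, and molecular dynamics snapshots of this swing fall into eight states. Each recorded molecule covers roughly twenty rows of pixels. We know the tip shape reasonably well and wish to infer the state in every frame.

Let H(x, y; s, q) be the height map for state s at pose q. Row y is acquired at its own moment, with pose offset δ(y), so the measurement is

I(x, y) = H(x, y; s, q + δ(y)) + noise.

To first order, subtracting the correct static template leaves δ(y)·∂H/∂q plus noise. This residual is large along the entire steep perimeter, while changing s affects only the small FMN-binding region. A wrong state can therefore win the whole-image comparison by absorbing edge error. Fixing the tip and bounding tilt leave δ untouched.

We need the probability of s with δ averaged out. A classifier trained by cross-entropy approximates this if its examples include δ. Hence we render snapshots with independent Gaussian offsets for each row, broad enough to cover the observed raggedness. Adding a decoder with output D gives the loss

L = −ln p(true state) + 100 × mean[(D − H)²],

with images min–max scaled. We choose the most probable state, then find q by fitting only its central structure to D.

This assumes one undeformed conformation per frame. Real-data support is slight, so compare the inferred populations with independent evidence.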